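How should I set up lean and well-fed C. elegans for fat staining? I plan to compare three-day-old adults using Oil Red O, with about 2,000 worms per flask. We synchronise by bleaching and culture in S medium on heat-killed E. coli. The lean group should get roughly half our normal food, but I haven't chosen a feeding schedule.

Best answer: The schedule matters because you're cutting a treated food whose reserves you haven't measured. Something can look nourishing and still fall below what growth requires. Gut bacteria kept in diluted fecal liquid show almost no new DNA labelling until rich broth is added, probably because that liquid can't sustain replication.

Your heating step probably removes nutrients that larvae need. Cut the food early and you could end up staining arrested juveniles, called dauers, and attributing a difference in life stage to adult diet.

Heat-killed E. coli can leave almost no room for dilution. Twofold can trigger dauer, against 30- to 40-fold with live cells, though those figures rest on little evidence. Grow everybody on a ration known to produce adults, wash them as young adults, and only then halve one group's food. If you need lifelong restriction, first try your batch at 100, 75 and 50 percent, count adults daily for a week, and accept only a ration on which nearly all mature.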